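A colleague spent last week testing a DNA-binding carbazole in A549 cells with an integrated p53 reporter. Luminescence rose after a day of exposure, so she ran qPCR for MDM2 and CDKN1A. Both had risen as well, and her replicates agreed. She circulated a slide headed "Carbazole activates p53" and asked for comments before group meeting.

The heading is premature. Nucleosome-destabilizing intercalators, even doxorubicin, can trigger such reporters without p53, and at least one also triggers the endogenous genes, so her assays could agree for the wrong reason. She should repeat both in matched wild-type and p53-knockout cells. Etoposide, which damages DNA without histone eviction, should activate only the wild-type reporter. If knockout also abolishes the carbazole response, her claim stands. Findings vary across labs, making her own check essential. Meanwhile, the slide should read "Reporter and targets rose; p53 dependence is untested."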